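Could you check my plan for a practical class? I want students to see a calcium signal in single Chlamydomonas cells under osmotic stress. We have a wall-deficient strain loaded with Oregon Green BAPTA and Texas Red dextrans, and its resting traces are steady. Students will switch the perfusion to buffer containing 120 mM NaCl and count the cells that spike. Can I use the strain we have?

Yes, keep your strain. Wall-deficient Chlamydomonas are a poor choice when the stimulus is a drop in osmolarity, because they can stay silent in near-pure water while walled cells spike. Your students are adding salt, and sensitivity to one stimulus does not predict sensitivity to the other. Wall-deficient cells can respond readily to 120 mM NaCl, typically with a single spike, whereas walled cells may respond poorly even to more. Rehearse once with your culture, then have the class record a baseline, switch to salt and count responders from the green/red ratio as planned.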